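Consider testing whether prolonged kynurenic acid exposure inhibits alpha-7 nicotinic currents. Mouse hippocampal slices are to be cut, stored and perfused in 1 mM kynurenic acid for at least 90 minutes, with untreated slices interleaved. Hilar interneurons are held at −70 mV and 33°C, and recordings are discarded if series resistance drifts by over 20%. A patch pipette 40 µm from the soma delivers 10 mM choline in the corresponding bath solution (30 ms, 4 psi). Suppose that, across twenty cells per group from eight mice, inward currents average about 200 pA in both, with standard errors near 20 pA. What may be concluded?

Let's start with whether the drug is present when we measure. A small molecule diffuses through a few hundred micrometres of slice in minutes, and we allow at least 90, with continuous replenishment. The puff also contains 1 mM kynurenic acid, so it cannot rinse the drug away.

Could choline overwhelm the inhibition? At 10 mM before dilution, it is roughly five to ten times its half-maximal concentration. An inhibitor acting at around 10 µM would be present in a hundredfold excess, so we should still see substantial block even if the two competed. Only a weak competitive effect could hide this way.

Next, we might be recording a mechanical current that no drug would block. To conceal strong inhibition, it would have to supply most of the 200 pA. At −70 mV, that means about 3 nS of extra conductance, opening reversibly with each puff across many cells. A 30 ms, 4 psi puff from a patch pipette 40 µm away is mild, and seal disturbances tend to be erratic and accompanied by changes in holding current or access. Meanwhile, a couple of hundred picoamps is an ordinary alpha-7 response to choline in these interneurons. A vehicle puff or methyllycaconitine application would confirm the identity, but an artefact that large is unlikely.

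Finally, we can size the effect we might miss. Two standard errors of 20 pA give about 28 pA for the difference, so the 95% interval is roughly ±57 pA, or nearly 30% of control, and somewhat wider if cells cluster by mouse. Halving the current would produce an obvious 100 pA gap.

We can conclude that prolonged exposure to 1 mM kynurenic acid does not substantially inhibit choline-evoked alpha-7 currents in these hilar interneurons under these conditions. The data argue against strong block, although a reduction of up to roughly 30% remains possible.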